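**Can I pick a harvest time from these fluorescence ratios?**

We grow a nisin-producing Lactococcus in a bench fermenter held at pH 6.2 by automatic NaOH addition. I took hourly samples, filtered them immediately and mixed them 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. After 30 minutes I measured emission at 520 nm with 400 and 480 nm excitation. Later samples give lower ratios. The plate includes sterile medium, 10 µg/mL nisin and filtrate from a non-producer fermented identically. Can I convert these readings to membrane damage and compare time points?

**Best answer**

Your readings come from the pH difference across the sensor's membrane. Intact cells keep their cytoplasm more alkaline than the buffer. Once nisin opens pores, the inside settles at the outside pH, and pHluorin2 responds with a lower 400/480 ratio.

That interpretation can break down with spent broth at around pH 4–4.5 and rich in lactate, which can wipe out the excitation peaks despite the MES. Your fermenter was held at 6.2, however, and you filtered straight away. The samples already match the assay pH, where lactate also lacks the killing effect it has in acid. They need no adjustment, and you can analyze the readings you have.

1. Work out R = F400/F480 for each well.
2. Average the sterile medium ratios to get Rmedium and the nisin control ratios to get Rpermeabilized. As on any plate, these should be clearly separated, with the non-producer close to the medium.
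3. Convert each sample using percent intact = 100×(R − Rpermeabilized)/(Rmedium − Rpermeabilized).
4. Plot that value against fermentation time, showing any replicates. A value of 50% or less is a workable definition of an active sample. With nisin, a middling value reflects a mixture of intact and fully permeabilized cells.
5. If several late samples sit near zero, the assay is saturated and cannot rank them. Make twofold dilutions in sterile medium at the assay pH, repeat the 30-minute incubation and see which sample tolerates the most dilution while still scoring 50% or less.
6. Choose the earliest time at which activity reaches its maximum, and confirm it with fresh samples from another run.

So yes, provided the controls behave, read the falling ratio as increasing membrane damage. The harvest time you choose will apply to this medium and these fermenter settings, as judged by this sensor strain.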